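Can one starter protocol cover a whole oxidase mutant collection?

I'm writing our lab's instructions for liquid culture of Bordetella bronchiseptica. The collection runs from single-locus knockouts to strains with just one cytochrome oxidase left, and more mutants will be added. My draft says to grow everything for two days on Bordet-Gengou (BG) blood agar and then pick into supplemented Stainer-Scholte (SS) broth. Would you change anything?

Write in an exception for any strain that has only Cta1. Coming straight off BG, it can produce no growth in SS broth, and someone following your draft would decide that the medium can't support it. Yet it grows after an intervening SS agar plate, at much the same rate as wild type once established with shaking in air.

Give it at least three days on BG at 37°C, restreak on SS agar, and use those colonies for broth. Its BG count plates need three days or more as well.

Your direct route suits wild type, single-locus knockouts, and Cyd1-only or Cyo1-only strains. For a new mutant that won't start, the extra plate may help. Test washed mutant and wild-type cells from both agars in triplicate for 72 hours, using low and high inocula matched by viable count. Add the passage if only SS-grown cells start, or alter the inoculum if washing or more cells does the job.

Keep direct transfer as the default, and require SS agar for the Cta1-only strain and everything being compared with it.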